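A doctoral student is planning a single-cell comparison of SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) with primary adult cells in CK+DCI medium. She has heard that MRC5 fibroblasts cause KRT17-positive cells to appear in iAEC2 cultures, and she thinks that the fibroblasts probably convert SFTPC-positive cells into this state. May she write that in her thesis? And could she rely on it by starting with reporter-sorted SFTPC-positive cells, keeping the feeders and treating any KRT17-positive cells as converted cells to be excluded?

She may state the effect as fact, but conversion only as a possible explanation. When this line is grown in CK+DCI with five MRC5 cells per iAEC2, SFTPC and NKX2-1 decline within seven days, and a subset rich in KRT17, KRT8 and CLDN4 appears. Inserts alone do not produce this change. The subset could come from SFTPC-positive cells changing state, but expansion of a minority already present has not been excluded. The way the fibroblasts act is also unsettled. The cells resemble transitional cells in fibrotic lungs, which does not make them the same cells.

Nor should she build the benchmark on her explanation. A sort can carry over a small minority, so it would not by itself prove conversion. Discarding KRT17-positive cells afterward would hide part of the response without showing that the remaining cells were unaffected. Fortunately, the remedy does not depend on where the subset comes from. Feeder-free iAEC2s keep SFTPC and correlate better with primary cells than cocultured ones do.

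She should proceed as follows.

1. Twenty-one days before capture, seed 5,000 sorted primary cells and 50,000 MRC5 cells per insert, and leave them unpassaged.

2. Seven days before capture, plate iAEC2s alone in CK+DCI, in Matrigel droplets at 400 cells/µL. Avoid extending this period, since KRT17 and KRT8 creep upward over two weeks even without feeders.

3. At harvest, sort live cells, taking the EPCAM-positive fraction from cocultures and applying no reporter gate.

4. Include uncultured cells from the same donors, because culture reduces maturation and immune transcripts in primary cells.

5. Interpret the differences with the unequal feeders and culture times in mind, expecting greater proliferation and lower maturity in the iAEC2s.

Her thesis should say that MRC5 coculture lowers SFTPC and yields a KRT17-high subset, possibly through conversion, and her benchmark should use feeder-free iAEC2s.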